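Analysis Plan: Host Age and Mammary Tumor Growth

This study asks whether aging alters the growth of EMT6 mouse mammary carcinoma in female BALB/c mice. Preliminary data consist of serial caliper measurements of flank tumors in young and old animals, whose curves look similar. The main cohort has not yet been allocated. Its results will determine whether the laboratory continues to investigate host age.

Randomize each age group between flank and fourth fat pad, keeping dose and cell preparation identical. Either location alone can conceal a host effect that the other reveals. That concern comes from limited evidence on host genetics, so this design will check whether it extends to age.

Model log volume against age, site, time and their interactions, with a random mouse effect. Test age by site, and report old-to-young ratios with confidence intervals separately for each site. Any null finding, including the preliminary one, applies only to its own site, dose and time.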